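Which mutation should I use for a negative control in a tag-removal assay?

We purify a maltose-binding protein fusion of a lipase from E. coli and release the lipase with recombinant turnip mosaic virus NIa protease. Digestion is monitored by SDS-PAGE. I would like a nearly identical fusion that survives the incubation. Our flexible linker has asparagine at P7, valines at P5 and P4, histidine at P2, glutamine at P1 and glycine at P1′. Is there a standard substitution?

Replace both the P2 histidine and the P1 glutamine with alanine. The usual choice is to replace only the glutamine, but your two adjacent valines make that risky.

This enzyme strongly favors valine at P4 and a small P1′ residue, while occasionally accepting something other than glutamine at P1. An alanine at the old P1 can become P1′ for a cut after the histidine, with your P5 valine serving as P4. Your P7 asparagine would also move into P6, where it is favored.

You can check the design as follows.

1. List the residues of the single mutant from about P8 to P3′, and renumber them for cuts one and two residues to either side.
2. Mark each register that combines a P4 valine with alanine, serine, glycine or threonine at P1′. Do not require glutamine. A P6 asparagine or basic P2 strengthens the warning.
3. If the upstream register is marked, as yours will be, use the double substitution and repeat the scan. The valine and small P1′ will remain, but the suspected P1 histidine will be gone. For a linker with no marked register, the single change is a sensible start.
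4. Digest the original, single and double versions in parallel, using active and inactive protease and your longest working incubation.
5. Blot for tags at both ends so that a poorly recovered product does not hide cleavage. Run separately expressed binding protein and lipase as markers.

Choose the control by the absence of released products, since a partly digested sample can still show a heavy fusion band. Products of the upstream cut would migrate like the normal ones, so locating it would take terminal sequencing or mass spectrometry.

This advice rests on slim evidence from expression in leaves, and the shifted cut has not been mapped. Your own digest must establish whether it holds with purified enzyme.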